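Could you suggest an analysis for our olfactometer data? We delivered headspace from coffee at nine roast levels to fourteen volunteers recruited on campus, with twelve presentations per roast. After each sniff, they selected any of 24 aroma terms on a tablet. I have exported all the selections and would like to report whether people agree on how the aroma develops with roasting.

Compare how far apart each person places the roasts. One volunteer's shift from "grassy" to "toasty" may be another's shift from "hay" to "nutty." Correlating term by term counts that as disagreement, even after removing each term's baseline, because the shifts occupy different columns.

For each volunteer, tabulate selection proportions by roast and term, dropping sniffs where nothing was smelled. Run a centered, unstandardized principal component analysis on that table and keep 95% of the variance. Compute Euclidean distances between the roasts' scores and divide by the largest. Now correlate the 36 unique distances, without the diagonal, between every two volunteers. Report mean Pearson's r, with the term correlation beside it to describe shared vocabulary.

Jackknife volunteers for an interval, shuffle roast labels for a chance level, and compare random halves of each person's trials to assess noise. Check whether a simple light-versus-dark split or odor strength accounts for the agreement.

Matching distances do not prove matching smells. The approach has had little validation, so direct ratings of how different the roasts smell would be a useful check.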